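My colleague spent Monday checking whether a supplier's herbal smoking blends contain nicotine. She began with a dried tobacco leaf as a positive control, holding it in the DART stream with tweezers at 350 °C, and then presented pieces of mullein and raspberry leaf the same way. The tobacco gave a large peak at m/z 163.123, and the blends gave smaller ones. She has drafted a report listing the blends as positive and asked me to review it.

The report should wait, because those peaks might come from the control. Dry leaf exposed to hot gas can char and release particles, contaminating the inlet much as loose powder does. Tobacco caught there may keep supplying nicotine during later runs.

She should inspect and clean the interface, then repeat the work with each specimen inside porous paper, which traps fragments but lets vapour out. With gloves on, she should fold a 7 cm cellulose filter disc into quarters, open a pocket and drop 10 mg of leaf into the point. The cone is held shut by pressure alone. Its point belongs on the central gas axis, always at the same height, in a 3 cm gap between source and inlet, with the holder clear of the flow.

Reasonable starting conditions are positive mode, 3 L/min helium, 350 °C, a 50 V grid and 30 seconds. An empty cone run after the tobacco must be free of nicotine before any blend counts as positive. Enclosure can weaken faint signals, so a claim of "nicotine-free" would require extraction and LC-MS/MS.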